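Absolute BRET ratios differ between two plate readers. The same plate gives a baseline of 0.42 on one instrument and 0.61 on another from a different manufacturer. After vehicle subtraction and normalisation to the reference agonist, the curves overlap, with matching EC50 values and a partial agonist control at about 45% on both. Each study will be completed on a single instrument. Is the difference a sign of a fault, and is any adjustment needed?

No, this is not a sign of a fault, and no adjustment is needed. A BRET ratio depends on the instrument as well as the biology. Filter wavelengths, bandwidths, detector sensitivity and gain all change how much light is counted in each channel, including how much donor emission reaches the acceptor channel. Baselines of 0.42 and 0.61 from the same plate are therefore unremarkable.

The meaningful checks have already been passed. Overlapping curves, matching EC50 values and a partial agonist at about 45% show that both readers report the same pharmacology.

Carry on with one instrument per study, using a saved protocol with fixed filters, gain, integration time and temperature, and include vehicle and the reference agonist on every plate. State the reader and filters in the methods. For comparisons between studies, use potency and normalised responses, since even vehicle-subtracted BRET changes can differ in size between instruments.

It is useful to log each reader's usual baseline and reference response, so that any later drift can be judged against that instrument's own history.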